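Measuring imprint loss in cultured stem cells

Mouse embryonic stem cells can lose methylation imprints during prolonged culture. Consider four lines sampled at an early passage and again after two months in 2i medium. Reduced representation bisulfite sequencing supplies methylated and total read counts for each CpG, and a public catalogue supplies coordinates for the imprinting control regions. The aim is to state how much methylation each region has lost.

The usual approach averages only the CpGs within the listed coordinates, which wrongly treats approximate boundaries as exact. Reads come in patches, and a patch lying between two intervals or just past an edge can hold nearly all the evidence for a locus.

Begin instead by plotting every covered CpG across each region, its internal gaps and 1–2 kb of flanking sequence. An affected imprint appears as a run near 50% in early cultures that falls steeply in late ones. Merge intervals when the intervening sites behave this way, and extend edges through adjoining runs that do so across replicates. Stop when the pattern or coverage ends, since blanket padding adds nonimprinted DNA.

Hold these boundaries constant. For each CpG with at least 20 reads in all samples, calculate 100 × methylated reads / total reads, then average regardless of significance. Report scores and site counts before and after revision.

Most intervals will stand unchanged. Support for such revisions comes from few loci, and 2i also demethylates nonimprinted DNA, so verify important changes with allele-specific data.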